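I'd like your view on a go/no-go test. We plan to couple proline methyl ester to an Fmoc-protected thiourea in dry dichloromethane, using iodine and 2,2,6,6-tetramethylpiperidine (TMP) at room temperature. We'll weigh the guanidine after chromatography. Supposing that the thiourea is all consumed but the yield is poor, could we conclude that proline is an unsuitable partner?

Your test judges one component while others have access to the same finite supply. Whatever they take makes it look less capable than it is. A fungus on agar, for instance, barely colours in response to a distant bacterium when it grows densely, possibly because too many cells share the signal.

Your supply is the carbodiimide made from the thiourea, and both proline and TMP are secondary amines that could claim it. A poor yield might therefore make you drop a usable building block.

Despite its bulk, TMP traps the carbodiimide in morpholino couplings, where its adducts are the major side products. For proline this is only a suspicion, so look for a neutral mass of thiourea + 107.16 Da. Then run a pilot with 10–20 equivalents of N-ethylmorpholine instead, adding the thiourea last. This tertiary base forms no stable adduct, and with morpholinos the large excess improves yield without removing Fmoc. If TMP was responsible, the adduct should vanish and the yield should rise. Judge proline on that run.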